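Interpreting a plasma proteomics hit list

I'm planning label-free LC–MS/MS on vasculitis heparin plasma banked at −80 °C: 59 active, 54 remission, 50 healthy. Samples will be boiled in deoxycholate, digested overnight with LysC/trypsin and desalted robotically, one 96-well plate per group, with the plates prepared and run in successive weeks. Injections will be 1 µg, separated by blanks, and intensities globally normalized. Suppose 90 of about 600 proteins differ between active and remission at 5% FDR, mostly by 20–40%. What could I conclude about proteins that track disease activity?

A label-free intensity reports how much of a peptide survives preparation and ionizes on the day it is injected. It therefore responds to plasma concentration, but also to digestion efficiency, recovery after deoxycholate removal and desalting, column condition and source cleanliness. Here every active sample shares one plate and one week, and every remission sample shares another, so disease state is completely confounded with preparation and acquisition.

To matter, plate effects would need to shift a minority of proteins by 20–40%, which is quite plausible between separately digested plates run a week apart. Robotics improves consistency within a plate, and blanks limit carryover, but neither equalizes the weeks. Equal loading and global normalization remove overall offsets while leaving peptide-specific changes, such as missed cleavages or loss of hydrophobic peptides.

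If activity changed nothing at all, those shifts could still produce dozens of hits. With more than 50 samples per group, a consistent technical difference becomes highly significant, and the 5% FDR offers no protection because the measured difference is real. Active vasculitis very probably does alter plasma, so raised CRP or serum amyloid A would be credible, but would not validate the other hits. The healthy group sits on a third plate and cannot arbitrate, while batch correction would remove the disease contrast along with the artefact.

The list would most likely mix biology and batch effects, and none of the modest changes could be attributed to activity from these data alone. Each plate should instead hold about 20 active, 18 remission and 17 healthy samples, with randomized positions and injection order, pooled plasma digested on every plate, and plate included in the model. If the samples have already been processed, fresh aliquots need digesting in that balanced layout, since reinjecting the existing digests would preserve the preparation bias.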